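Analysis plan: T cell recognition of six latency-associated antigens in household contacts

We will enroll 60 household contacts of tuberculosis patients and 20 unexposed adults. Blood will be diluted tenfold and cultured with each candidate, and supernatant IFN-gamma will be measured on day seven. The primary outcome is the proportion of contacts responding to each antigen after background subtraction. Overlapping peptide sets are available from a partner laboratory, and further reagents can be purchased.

The primary analysis will use only cultures stimulated with low-endotoxin recombinant protein at 5 µg/mL. Peptide pools can appear falsely negative after a week in whole blood, probably through degradation, so they will be reserved for overnight assays. No candidate will be excluded solely on a negative day-seven peptide result, and rankings will never mix formats. Because the evidence is preliminary and varies among laboratories, we will first test a known antigen in both formats, overnight and at seven days, in sensitized and unexposed donors. Peptide responses confined to overnight cultures will suggest a format artifact.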